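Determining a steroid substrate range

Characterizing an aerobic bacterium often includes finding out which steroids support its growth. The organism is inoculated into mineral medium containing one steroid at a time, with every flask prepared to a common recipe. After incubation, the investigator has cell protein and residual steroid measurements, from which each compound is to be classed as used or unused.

A common recipe can conceal real abilities. Some combinations of strain and steroid work without a solubilizer, some require methyl-β-cyclodextrin, some require tyloxapol, and some accept either. Water solubility does not reveal which case applies, and neither does the organism's behavior on a different steroid.

Each combination should therefore be tested without carrier and with each carrier separately before it is called negative. When flasks are scarce, begin with one condition and take every failure through the other two. Typical starting levels are 0.5–1 mM steroid with 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol, subject to a tolerance check on a known substrate.

Within each condition, compare protein against a steroid-free culture, and compare steroid extracted from the whole culture against an uninoculated flask. A reproducible protein gain with steroid loss under any one condition establishes use. Persistent negatives are tested for removal in all three conditions with an additional growth substrate, and only then reported as not detected.

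The limited evidence for carrier requirements concerns actinobacteria on cholesterol or testosterone. Carriers cannot compensate for absent enzymes.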